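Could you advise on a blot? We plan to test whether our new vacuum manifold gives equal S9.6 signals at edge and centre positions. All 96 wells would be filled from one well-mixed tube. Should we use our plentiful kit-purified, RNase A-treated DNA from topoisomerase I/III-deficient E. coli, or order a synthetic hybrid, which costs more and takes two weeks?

Your DNA will give a composite signal, and these mislead when the whole is attributed to one ingredient, as when precipitated DNA in a gel shift is counted as specifically bound. With this mutant, double-stranded RNA can survive RNase A and inflate apparent hybrid levels, even fading with RNase HI overproduction.

That RNA may well be in your tube. However, every well receives the same mixture, and you are asking only about position. Whatever the antibody binds, a difference between edge and centre cannot come from sample composition.

Use the DNA you have, as it is. Load equal volumes, probe as usual, choose an unsaturated exposure, and compare edge and centre intensities against the scatter among neighbouring wells.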